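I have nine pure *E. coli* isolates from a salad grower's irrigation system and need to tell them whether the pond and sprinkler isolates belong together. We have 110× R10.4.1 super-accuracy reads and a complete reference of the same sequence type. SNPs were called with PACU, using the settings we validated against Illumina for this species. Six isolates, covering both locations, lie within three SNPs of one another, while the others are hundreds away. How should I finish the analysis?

Report the six as one cluster after your normal coverage and recombination checks. Distances can be deceptively small when Clair3's `--haploid_precise` supplies the sites, because it may delete genuine SNPs that it has judged heterozygous. That is when candidates must be added from another caller. Your calls came from PACU, which uses BCFtools and never applies that option, so there are no such deletions to rescue. Your settings are validated and the grouping is far from borderline. Send the usual tree and distance table, with sampling locations marked.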